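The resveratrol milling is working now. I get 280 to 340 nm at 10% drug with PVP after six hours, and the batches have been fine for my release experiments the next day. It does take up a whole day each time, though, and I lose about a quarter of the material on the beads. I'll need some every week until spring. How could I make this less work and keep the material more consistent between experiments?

I'd make one larger batch and freeze it in single-use aliquots, provided a small trial shows it survives. That saves the weekly milling and gives every experiment the same starting material.

Split your next batch between the fridge, freezing as it is, and freezing with 5 to 10% sucrose or trehalose. Freeze quickly, store at −80 °C if available, and thaw rapidly. Compare size, HPLC assay and release with fresh material after one, two and four weeks. Check an undiluted drop under the microscope at the start and each time point too, and rule out any condition that grows needles, since size by DLS can stay steady while a few large crystals form. Protect everything from light, since resveratrol isomerises readily, and avoid alkaline pH. If refrigeration holds it steady, monthly milling may be simplest. If neither works, try freeze-drying with the same sugar.

Most of your missing quarter is just suspension held between the beads. Spin them briefly over a mesh that retains them, or rinse twice with small volumes of PVP vehicle and pool the rinses. Assay the final pool, because rinsing dilutes it.

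To scale up, keep the bead size, fill fraction and bead-to-suspension ratio constant, or run several identical vials and pool them. Sample hourly once, as size may plateau well before six hours.

Mix each aliquot well and check its size before use, and repeat the microscopy and a reference release test monthly to catch any drift before spring.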